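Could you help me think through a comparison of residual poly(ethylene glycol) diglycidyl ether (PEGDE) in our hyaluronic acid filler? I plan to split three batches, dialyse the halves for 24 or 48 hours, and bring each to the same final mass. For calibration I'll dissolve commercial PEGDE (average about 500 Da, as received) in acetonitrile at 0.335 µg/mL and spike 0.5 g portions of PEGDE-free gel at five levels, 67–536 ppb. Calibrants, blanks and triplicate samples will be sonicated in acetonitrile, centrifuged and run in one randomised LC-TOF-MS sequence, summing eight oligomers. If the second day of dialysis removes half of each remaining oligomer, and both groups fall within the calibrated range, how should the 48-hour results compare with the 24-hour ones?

I'll start with what else is in the PEGDE bottle. Commercial material can contain water, diols and chlorohydrins, so the eight measured oligomers may account for well under the weighed mass. If they made up 80%, every result would be 25% too high. But both groups are read against the same line, so that factor cancels in their ratio. It would matter for comparison with an absolute limit. Different responses among oligomers also cancel, because halving each one halves their sum.

Next I wonder what the acetonitrile does besides delivering the spike. It collapses the gel and sets the extract volume, and your levels require 0.1 to 0.8 mL of stock. I would count that towards the same total acetonitrile volume in every tube, which is ordinary matrix-matched preparation and removes the concern.

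Then there is dialysis, which also swells the gel and exchanges salts that could affect ionisation. Bringing the halves to the same final mass deals with swelling. Small ions exchange faster than PEGDE, so with the same dialysis medium I expect similar salt backgrounds at both times, with any difference in response small beside a twofold change. Tubes and sonication are shared by samples and calibrants, and the blanks would reveal background from them.

I therefore expect the 48-hour results to be about half the 24-hour results within each batch, so that 400 ppb would become about 200 ppb. The uncertified standard could shift both numbers, but it would leave that 50% reduction intact.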